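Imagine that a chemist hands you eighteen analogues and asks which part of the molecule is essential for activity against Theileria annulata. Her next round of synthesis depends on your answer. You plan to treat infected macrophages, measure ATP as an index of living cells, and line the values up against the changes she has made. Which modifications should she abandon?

ATP cannot tell her. Infected cells can grow normally for days despite losing about as much parasite load as buparvaquone removes. That is established for MC2646, and nothing makes viability trustworthy for her series. A modification that merely spares the host would appear to destroy activity.

So image all eighteen after 48 hours at 10 µM, with vehicle and 50 ng/mL buparvaquone as controls. Use DAPI and anti-H3K18me1 to count parasite nuclei per host cell across 30 fields each. Confirm that buparvaquone lowered the count, then let those reductions guide her synthesis.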